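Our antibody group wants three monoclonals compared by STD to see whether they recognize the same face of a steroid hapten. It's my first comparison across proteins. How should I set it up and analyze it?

Run all three under identical conditions and compare normalized initial buildup rates, because raw intensities also reflect affinity and exchange rate.

1. Check affinities first. STD works best with micromolar to millimolar Kd, and nanomolar antibodies may release hapten too slowly to give a signal.
2. Exchange the antibodies into the same deuterated phosphate buffer, removing glycerol and carrier protein. Start with 5 to 10 µM binding sites and 250 to 500 µM hapten, solubility permitting, with up to 5% DMSO-d6.
3. Assign the hapten in that buffer, using HSQC to identify overlapping signals to exclude.
4. Use one spectrometer at 298 K, irradiating near -1 ppm and off resonance at 40 ppm. Collect 0.5, 1, 2, 3 and 5 s saturation with a constant recycle time.
5. Run hapten-only and irrelevant-antibody controls, since steroids aggregate, stick nonspecifically and have easily irradiated methyls.
6. Overlay each antibody's unfiltered off-resonance spectrum on the free hapten's, because exchange can broaden contact protons until their STD vanishes, mimicking a different face. If particular protons broaden severely, mark them as probably involved and compare that antibody qualitatively, using broadening and STD together.
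7. For antibodies that pass, fit each buildup to a rising exponential, then normalize the initial slopes to the same well-resolved proton. Repeat one sample independently to estimate error.
8. Map the results onto the steroid. Strong angular methyls suggest beta-face contact, while strong axial alpha protons suggest the opposite face.

Matching maps support a shared face, although spin diffusion blurs the distinction. If an antibody binds too tightly, try a warmer sample or a weaker analogue, or compare all three by competition ELISA with a panel of substituted steroids.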